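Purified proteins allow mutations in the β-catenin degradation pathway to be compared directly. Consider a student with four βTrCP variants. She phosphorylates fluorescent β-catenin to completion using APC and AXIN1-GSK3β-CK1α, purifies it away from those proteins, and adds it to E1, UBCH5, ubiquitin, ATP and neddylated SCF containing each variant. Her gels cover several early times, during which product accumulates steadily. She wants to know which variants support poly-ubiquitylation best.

The usual approach runs every enzyme at full activity, which can mislead when APC variants are compared: AXIN1 and its kinases drive so much modification alone that partial GSK3 inhibition is needed to expose APC's contribution. Here, however, phosphorylation is already complete and the kinases have been removed, so an inhibitor would have nothing to slow. The student should proceed normally. She plots the poly-ubiquitylated fraction of β-catenin against time, divides each initial slope by that of wild-type βTrCP at equal ligase concentration, and repeats the comparison independently.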